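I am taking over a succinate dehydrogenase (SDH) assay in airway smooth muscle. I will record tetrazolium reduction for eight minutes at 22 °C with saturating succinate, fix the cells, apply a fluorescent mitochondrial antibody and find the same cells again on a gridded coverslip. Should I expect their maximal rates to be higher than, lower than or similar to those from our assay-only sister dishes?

Most people would ask about substrate shortage, but the succinate is saturating. What catches my eye is that one cell supplies both a labelled image and a functional reading, and labels can interfere with working structures. An antibody added to secreting endothelial cells, for instance, traps the cargo it is meant to reveal.

For SDH, the known offender is prior MitoTracker Green loading: 200 nM for 15 minutes lowers the maximal rate despite washing and an artificial electron carrier. Live imaging beforehand therefore calls for matrix-targeted GFP, with its higher volume readings.

Such interference requires exposure before or during the measurement. My antibody arrives after fixation, when the slopes are already saved, and until then both sets of dishes are treated alike. I expect similar rates, within ordinary scatter, and will follow the protocol unchanged.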